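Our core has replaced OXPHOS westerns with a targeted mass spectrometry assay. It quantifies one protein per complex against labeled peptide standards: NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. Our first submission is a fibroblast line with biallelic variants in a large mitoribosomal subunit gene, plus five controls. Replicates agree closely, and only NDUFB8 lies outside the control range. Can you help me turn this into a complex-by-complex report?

Your panel cannot yet support a verdict on complex IV. In cells with faulty mitoribosomes, the amount of MT-CO2 can really be normal while partner subunits are depleted and activity is low. Measuring it more precisely will not uncover that combined deficiency.

Add peptides for nuclear-encoded COX4 and several other complex IV subunits, and keep them out of your normalization set. At the same time, request respiratory chain enzymology on a matching pellet, because activity decides whether the complex is deficient.

If you can also acquire untargeted data, compute log2(patient/control mean) for each subunit and display the values by complex. Look for collective downward shifts, including a subtle one in complex III. Complex II should hold steady.

Report complex IV as deficient if activity falls below the testing laboratory's range, and as less abundant if COX4 or the subunit group is reproducibly below controls. Reserve "unaffected" for normal activity with several normal subunits. Today's entry should read "undetermined," with no inference against the variants.

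Keep MT-CO2 in the panel, since a decrease is informative. Evidence is limited, and no single subunit is known to be reliably best.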